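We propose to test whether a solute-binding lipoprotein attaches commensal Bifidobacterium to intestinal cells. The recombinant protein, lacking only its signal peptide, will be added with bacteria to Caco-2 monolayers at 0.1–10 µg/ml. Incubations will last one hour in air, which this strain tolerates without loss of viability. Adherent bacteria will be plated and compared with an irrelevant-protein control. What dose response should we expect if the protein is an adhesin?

Review: Oxygen exposure is the usual objection with bifidobacteria, but the strain survives the proposed hour. My concern is that the competitor retains essentially the whole native molecule, including any region that associates with its original surface. Soluble molecules that recognise both sides of an interface can crosslink them. The response to dose then reflects two opposing processes, and need not slope downward.

Here the lipoprotein might settle back onto bifidobacteria while also engaging Caco-2 receptors. A true adhesin could consequently give weak inhibition, no clear change, or counts that climb with dose, and the authors could wrongly dismiss it.

In Lactobacillus, a full-length protein of this class can bridge strongly enough to raise adhesion tenfold or more. For Bifidobacterium this is only a suspicion, and I would predict no curve until binding has been measured. Please add flow cytometry of the tagged protein on intact bacteria and, separately, on Caco-2 cells, each with an antibody-only control.

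If only the host cells bind it, the present construct will serve. If both do, express the predicted ligand-binding domain alone. Removing the N-terminal region is a reasonable first attempt, although the boundaries may differ in this organism. Verify that the fragment retains Caco-2 binding with bacterial binding at background, then use it as the competitor, running the full-length and irrelevant proteins alongside at every dose.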